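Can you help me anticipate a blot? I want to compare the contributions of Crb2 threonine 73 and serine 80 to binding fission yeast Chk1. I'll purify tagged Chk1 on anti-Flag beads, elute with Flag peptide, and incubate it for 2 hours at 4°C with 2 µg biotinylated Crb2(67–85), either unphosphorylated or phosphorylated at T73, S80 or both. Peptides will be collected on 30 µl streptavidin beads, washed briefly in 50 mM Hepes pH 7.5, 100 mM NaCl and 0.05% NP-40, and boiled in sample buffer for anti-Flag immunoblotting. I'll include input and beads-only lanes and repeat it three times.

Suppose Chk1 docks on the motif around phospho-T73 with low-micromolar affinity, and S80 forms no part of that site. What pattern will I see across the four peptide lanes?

The amounts determine whether an interaction this weak will be visible. Your peptide is roughly 2.5 kDa, so 2 µg is about 0.8 nmol, or 1.5 to 4 µM in an assumed 200 to 500 µl. That should greatly exceed Chk1 and is near the dissociation constant, so a substantial fraction of Chk1 will bind. Thirty microlitres of streptavidin agarose can generally capture that much peptide. Magnetic beads may capture only a tenth or so, weakening the signal similarly across lanes.

Washing is the main source of loss, because micromolar complexes usually dissociate within seconds. However, the peptide concentration within an agarose bed is roughly tens of micromolar, which favours rebinding. Even three fully equilibrated 0.5 ml washes would leave on the order of 1% of the input, and brief washes should leave more. That is normally within reach of an anti-Flag blot, so keep the washes cold, quick and identically timed.

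Chk1 might also stick to phosphate charge regardless of sequence. To blur the pattern, that attraction would have to approach the strength of the specific site, which is unlikely for one or two phosphates in 100 mM NaCl with detergent. Your phospho-S80 peptide tests this directly, since it has the same net charge as phospho-T73.

Expect Chk1 bands of similar intensity with phospho-T73 and the doubly phosphorylated peptide, each probably representing a small fraction of the input. The unphosphorylated and phospho-S80 lanes should be blank or near the beads-only background. With S80 outside the docking site and T73 already phosphorylated synthetically, the second phosphate should add little or nothing.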